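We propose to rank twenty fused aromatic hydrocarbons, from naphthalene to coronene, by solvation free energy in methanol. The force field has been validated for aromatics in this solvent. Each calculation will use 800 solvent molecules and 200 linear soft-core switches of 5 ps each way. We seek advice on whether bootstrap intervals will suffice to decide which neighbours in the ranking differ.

Reviewers will tend to question the force field, but its validation covers these systems. I would look instead at giving ever larger displacements the same brief time. Material that cannot move aside on schedule is forced out late, at an irreversible cost. Water behaves this way around growing solutes, and I suspect methanol will too. Insertion work would then be most inflated for the biggest compounds. A bootstrap cannot reveal low-work trajectories that were never sampled, so it might certify a false ordering.

Before settling the statistics, pilot coronene with enveloping distribution sampling, retaining soft-core. A negative smoothing parameter s and a travelling offset provide feedback that strengthens coupling whenever solvent lags, which should open the cavity earlier.

Sample ΔU = U_B − U_A in the decoupled state A and coupled state B for its means μ and standard deviations σ. Take E(λ) = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The work must include the changing E, and the Bennett estimate needs E(1) added. Adopt this path if half the sum of mean forward and backward work falls below the linear value, and bootstrap only where the work distributions overlap.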